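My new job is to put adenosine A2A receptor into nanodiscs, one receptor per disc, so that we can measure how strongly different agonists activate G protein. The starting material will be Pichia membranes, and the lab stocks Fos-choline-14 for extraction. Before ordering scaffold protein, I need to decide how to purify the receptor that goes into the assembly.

Most people would take the Fos-choline-14 monomer peak straight into discs. Yet melatonin receptor MT1 prepared that way from Pichia binds nothing. The detergent might remove necessary lipids or might block the pocket. With 0.1% CHAPS added, MT1 monomers bind; with much more, it forms oligomers or aggregates.

Hoping A2A behaves similarly, I will first try 0.25% Fos-choline-14 plus 0.1% CHAPS for extraction, then 0.1% each for chromatography, with cholesteryl hemisuccinate throughout. Small parallel preparations will get either no CHAPS or 1% falling to 0.5%. Whichever delivers the most ligand-binding monomer goes into discs.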